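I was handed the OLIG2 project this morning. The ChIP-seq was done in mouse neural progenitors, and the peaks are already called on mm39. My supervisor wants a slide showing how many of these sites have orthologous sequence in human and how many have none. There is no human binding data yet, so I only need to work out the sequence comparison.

An unmapped peak arises either because no counterpart exists or because one aligner's anchoring and filtering missed it. LiftOver cannot tell me which, however low I set its threshold. An independently built alignment will miss different regions, even if its overall mapping rate is identical, so it should rescue many failures. I'll match assemblies, lift at minMatch 0.1, and put all the peaks through Ensembl EPO too, where one base aligned to a human base will suffice. My slide will show a peak as non-alignable only if both come back empty.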